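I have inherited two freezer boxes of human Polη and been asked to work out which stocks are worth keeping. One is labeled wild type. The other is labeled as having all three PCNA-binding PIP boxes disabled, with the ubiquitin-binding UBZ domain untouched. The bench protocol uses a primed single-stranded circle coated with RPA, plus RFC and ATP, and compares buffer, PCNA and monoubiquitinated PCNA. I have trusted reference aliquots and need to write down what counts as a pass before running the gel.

RFC will load the clamp right at the primer end, and this mutant has no PIP box with which to engage it. So I cannot treat PCNA as a bystander. Loading seems to make that end harder to reach, and I should expect weaker extension than with buffer. Ubiquitin won't rescue it, because the UBZ needs at least one PIP box to give stimulation. If I wrote "same as buffer" or "partly restored," I would throw away a good stock.

For each lane I'll take the fraction of primers beyond one fixed length and divide by that protein's buffer value. The mutant passes if both clamp ratios are below one and its buffer lane matches the reference. Wild type should exceed one, rising further with ubiquitin, which also confirms loading.

I need a strong but unsaturated buffer signal. Flat mutant lanes would send me to check loading and saturation, and a rise would make me suspect mislabeling or contamination. The evidence is only qualitative, so reference replicates will set my cutoffs. Leaving out RFC will test whether the drop depends on loading.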